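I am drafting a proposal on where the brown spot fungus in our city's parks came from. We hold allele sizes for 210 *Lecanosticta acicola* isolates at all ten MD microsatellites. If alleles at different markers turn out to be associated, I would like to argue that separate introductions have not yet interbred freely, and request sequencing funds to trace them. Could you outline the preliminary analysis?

Your argument needs markers that recombination can separate, and two pairs in this panel fail that requirement. In the one assembly where they were located, MD11 is nested in MD1 and MD6 overlaps MD10. Using all ten could therefore produce your expected signal in a single, freely mating population.

1. Reduce the panel to eight by choosing MD1 or MD11, MD6 or MD10, and the other six. Prefer clean scoring, then fewer missing calls, then higher diversity.
2. Call multilocus genotypes again, make sure their accumulation curve flattens, and keep one isolate per genotype. Clone correction alone would leave the bias in place.
3. Estimate the standardized index of association, r̄d, with poppr's `ia` and 999 permutations. Report the corrected data as primary and the full data alongside.
4. Substitute the omitted partners and check that the conclusion holds.

Any association that remains could reflect clonality, mixed lineages or recent admixture, so test within lineages if you have enough isolates. Present separate introductions as a hypothesis to check with genome-wide SNPs, because a few microsatellites can give a misleading picture of ancestry.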